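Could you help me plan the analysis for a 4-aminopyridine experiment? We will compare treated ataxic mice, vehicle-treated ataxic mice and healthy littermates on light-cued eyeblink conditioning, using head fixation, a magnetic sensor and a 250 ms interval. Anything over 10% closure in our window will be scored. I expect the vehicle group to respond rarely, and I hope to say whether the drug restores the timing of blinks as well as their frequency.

Check any apparent timing rescue against blink size. Graph amplitude against latency for all three groups, then estimate the drug's effect on onset and peak with and without a per-trial amplitude term. The adjusted effect should resemble the effect among large blinks of matching size.

Next, score unstimulated recording with exactly the same cutoff, window and stability rule, leaving aside baselines already filtered for quietness. Divide that rate by the cued rate to estimate each group's spurious share. If it is substantial, try a tougher cutoff. There is no assurance this helps, so confirm that spurious hits fall while vehicle mice retain enough responses.

Why might timing improve only in appearance? A 10% cutoff admits stray movements, going by anecdote, and a drug that adds real blinks could simply dilute them. That explanation is conjecture. The small movements might be fledgling responses whose timing the drug really corrects.

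If spurious hits weigh most in vehicle mice and adjustment reduces the rescue, base your claim on the adjusted effect and report both. If the fits agree or such hits are rare, use the unadjusted effect.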